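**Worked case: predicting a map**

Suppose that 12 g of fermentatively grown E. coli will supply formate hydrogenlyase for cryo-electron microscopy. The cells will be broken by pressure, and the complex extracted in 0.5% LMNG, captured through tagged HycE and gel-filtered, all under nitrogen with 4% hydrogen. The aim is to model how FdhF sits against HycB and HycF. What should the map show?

Begin with the gap between cell and microscope. Only partners that stay attached throughout purification will be imaged. Separation tends to remove the weakest first, leaving a convincing picture of an incomplete object. Antibody mapping meets this difficulty when fragments that grip an influenza antigen weakly go missing from the images, possibly because they let go during purification.

Here FdhF is the weak binder, and the Hyc subunits form the core that remains. Expect that core with little or no FdhF density. The intended interface will be unavailable for modelling, and its absence could be mistaken for the natural state.

The role of atmosphere is a particular fact about this enzyme. Under hydrogen it stays highly active as a hydrogenase but sheds virtually all FdhF, perhaps because reducing a metal site in HycF weakens the attraction. In air, a fraction of complexes keep FdhF. Therefore work aerobically from lysis through grid freezing. Take the earlier of the two main gel-filtration species, and confirm its 80 kDa band by mass spectrometry. Expect partial occupancy, and describe the model as air-exposed, interpreting the damaged [NiFe] region cautiously.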